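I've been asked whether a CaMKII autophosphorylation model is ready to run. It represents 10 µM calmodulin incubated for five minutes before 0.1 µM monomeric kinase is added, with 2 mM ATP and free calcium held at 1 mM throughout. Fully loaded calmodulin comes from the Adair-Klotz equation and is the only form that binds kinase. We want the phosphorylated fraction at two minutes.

ATP exhaustion is the obvious worry, but ATP outnumbers kinase twenty-thousandfold.

More interesting is the equilibrium formula feeding a time course. That can mislead when binding lags behind the readout, or when scarce ligand is scattered over half-filled molecules. With limiting calcium and readouts of seconds, it can overstate CaMKII autophosphorylation a hundredfold relative to lobe-resolved kinetics, probably because both lobes are seldom full together. That swamps the severalfold underestimate from barring partly loaded calmodulin.

Could either condition arise here? Free calcium stays at 1 mM, far above the dissociation constants of both lobes, and binding can't draw it down. Loading is finished long before the kinase arrives. Practically every calmodulin really does carry four ions, so the formula gives the right amount, and excluding the other forms excludes almost nothing.

I'll keep the Adair-Klotz step, run the model as written, and report the two-minute value.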